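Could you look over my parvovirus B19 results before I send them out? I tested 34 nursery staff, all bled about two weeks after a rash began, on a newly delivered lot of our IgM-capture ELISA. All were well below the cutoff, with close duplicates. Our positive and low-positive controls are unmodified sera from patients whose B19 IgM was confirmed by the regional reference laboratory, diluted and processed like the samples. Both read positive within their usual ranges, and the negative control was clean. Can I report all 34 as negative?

Yes, you can report them. A wholly negative plate from a new lot is doubtful when its only positive controls are surrogates such as biotinylated IgM. That material binds the well and the streptavidin conjugate by itself, so it develops colour even if the antigen or detection antibody is useless.

Your controls are independently confirmed patient sera. They could only have turned positive if IgM was captured, B19 antigen bound to it, and the detection reagents worked on that very plate. The low positive landing in its usual range also argues against a meaningful loss of sensitivity. There is no reason to repeat the run or send samples away.

Calculate each index as the insert directs, enter the lot number and control values in your usual record, and issue the results as "parvovirus B19 IgM not detected". Include the interval since onset, as you normally would. IgM should ordinarily be detectable two weeks after the rash, so the clinicians can reasonably turn to other explanations for the illness.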